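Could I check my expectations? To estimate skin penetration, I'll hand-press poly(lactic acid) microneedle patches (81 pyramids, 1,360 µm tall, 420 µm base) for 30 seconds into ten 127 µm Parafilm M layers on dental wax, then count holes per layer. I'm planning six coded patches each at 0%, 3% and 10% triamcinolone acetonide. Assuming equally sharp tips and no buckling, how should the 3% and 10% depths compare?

With sharpness equal and buckling excluded, depth depends mainly on needle geometry, the force you apply and the resistance of the film. Drug loading could change the stiffness of the PLA, but it should remain a glassy solid with a modulus of roughly a few gigapascals, far stiffer than Parafilm. It would have to soften drastically for that to affect insertion, which is unlikely at 10% triamcinolone acetonide.

Parafilm does differ from skin, since it lacks the same layering, hydration and elastic recoil. That could shift the absolute depth appreciably, but both formulations meet the same material with the same shape. To change their ranking, the film would have to interact very differently with the two needle surfaces, and any friction difference from exposed drug should be small. Treat the result as a comparative insertion depth and only an approximate guide to skin.

Hand pressure is the likelier source of an apparent difference. Each layer represents 127 µm, so a firmer or tilted press could move a patch by a whole layer. Because the patches are coded, this should add scatter without favouring a loading, although it means you are unlikely to resolve differences much smaller than one layer.

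You should expect the 3% and 10% patches to reach essentially the same depth, with overlapping profiles of holes per layer, and the drug-free patches should match them. Most needles should pierce the upper layers, with counts falling off well short of the full 1,360 µm needle height as the widening pyramids meet more resistance. Plot the percentage of the 81 needles piercing each layer and compare where it drops through 50%. The averages will most likely agree to within about one layer.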